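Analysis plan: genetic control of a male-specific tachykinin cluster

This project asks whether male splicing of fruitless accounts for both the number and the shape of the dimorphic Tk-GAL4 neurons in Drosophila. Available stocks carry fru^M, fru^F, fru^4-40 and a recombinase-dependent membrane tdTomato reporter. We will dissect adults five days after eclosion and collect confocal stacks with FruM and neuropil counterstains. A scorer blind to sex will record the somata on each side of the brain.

Groups will be defined by sex and both fru alleles. The primary contrast is fru^M/fru^4-40 females against males of that genotype. We will never pool females as "fru^M carriers." One copy specifies the full cluster over the deficiency but an incomplete cluster over a wild-type allele, so pooling would understate what FruM can do. Nor will FruM-producing copy number serve as the predictor, since it is identical in those females. A pilot will estimate the shortfall in fru^M/+ females, whose cause remains unexplained.

Wild-type and +/fru^4-40 males will control for allele effects, females lacking fru^M will provide the baseline, and fru^F/fru^4-40 males will test necessity. Otd-nls:FLPo will supply the recombinase, because the hypomorphic fru^FLP knock-in would alter the genotype under test.

Hemibrain counts will be averaged within each fly and compared by ANOVA with Tukey's test, with faint cells logged. Traced neurons will be registered to a standard brain to compare main projection volumes. We will pursue a doublesex contribution only if a deficit persists over the deficiency.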